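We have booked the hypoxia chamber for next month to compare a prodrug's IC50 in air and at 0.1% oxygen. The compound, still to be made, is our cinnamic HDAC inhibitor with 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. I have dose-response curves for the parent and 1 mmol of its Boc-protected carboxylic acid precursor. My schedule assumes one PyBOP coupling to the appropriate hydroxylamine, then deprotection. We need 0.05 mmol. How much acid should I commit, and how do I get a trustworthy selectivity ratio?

Your booking depends on replacing that coupling. The nitroimidazolylmethyl hydroxylamine is unstable, so you could reach the date with nothing to test. Schedule three steps, with the mask going onto a preformed hydroxamic acid.

First, use carbonyldiimidazole (1.5 equivalents, dry THF, one hour) and hydroxylamine hydrochloride (2 equivalents, 18 hours). Second, deprotonate the product with sodium hydride in dry DMF (−5 °C, 20 minutes) and introduce the chloromethyl nitroimidazole, using 1.0–1.1 equivalents of both. Stirring for 18 hours at room temperature typically affords 70–85%. Contain the strongly alkylating chloride, and use small, unheated batches to limit the runaway hazard of hydride in DMF. Third, cleave Boc with trifluoroacetic acid and triisopropylsilane in dichloromethane, and purify by preparative HPLC.

At roughly 20–30% overall, you need up to 0.05/0.20 = 0.25 mmol of acid. That yield may not transfer to your compound, so rehearse on a little and then commit about 0.4 mmol.

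Establish O-attachment by carbon NMR. Report IC50 in air divided by IC50 in hypoxia, running the parent alongside. Exclude free drug by HPLC beforehand, because it pulls the ratio toward one.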